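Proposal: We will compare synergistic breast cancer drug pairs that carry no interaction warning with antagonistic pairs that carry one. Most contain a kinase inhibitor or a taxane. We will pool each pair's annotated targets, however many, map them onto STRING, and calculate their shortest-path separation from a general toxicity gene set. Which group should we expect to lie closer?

Review: Your groups may differ in something besides toxicity that enters the score, and whichever has more of it will be singled out. Structural biologists meet this when they judge a protein chain's compaction by how poorly it takes a label. Maximum labelling varies between chains, possibly through shielding, so an extended chain can look the more compact.

Here, numerous or central targets could put a pair near almost any gene set. That explanation is untested, but synergistic, unflagged pairs tend to lie closer to both toxicity and disease genes, though in breast cancer, and for general toxicity sets, the gap may be too small to detect. You could end up calling your better candidates riskier.

Please don't read closeness as risk. Run a random walk from each pair's targets with restart probability 0.5, keep the non-target genes above the elbow of the ranked probabilities, and test disease and toxicity enrichment separately. Expect higher disease enrichment in synergistic pairs, and higher general toxicity and liver injury enrichment in flagged ones. Report cardiotoxicity and neurotoxicity apart, since they can stay reversed.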